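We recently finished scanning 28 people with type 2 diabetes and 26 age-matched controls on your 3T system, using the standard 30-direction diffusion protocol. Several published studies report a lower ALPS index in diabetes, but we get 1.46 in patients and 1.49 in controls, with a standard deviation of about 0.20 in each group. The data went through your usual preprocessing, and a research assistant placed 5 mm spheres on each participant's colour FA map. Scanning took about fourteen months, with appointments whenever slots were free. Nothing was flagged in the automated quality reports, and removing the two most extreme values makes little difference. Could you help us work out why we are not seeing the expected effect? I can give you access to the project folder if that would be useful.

The likeliest explanation is that the study is too small to resolve a modest effect. Your difference is 0.03, with a 95% confidence interval of roughly -0.08 to 0.14, which is compatible with both no effect and a meaningful reduction in diabetes. You had 80% power only for a difference of about 0.16, and detecting 0.10 would take around 64 people per group.

The most fixable contributor is manual ROI placement, since a shift of a voxel or two can change ALPS appreciably, and automated quality reports would not catch that. Have a second, blinded rater repeat 15 to 20 scans. An intraclass correlation below about 0.8 would point to placement noise. Either way, I would rerun everyone with template ROIs and proper tensor reorientation, which also reduces the influence of head tilt. Inspect each overlay for CSF and white matter lesions.

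Even pure blue or green voxels can contain left-right crossing fibres, which inflate ALPS and add scatter, not necessarily equally in both groups. As a sensitivity analysis, black out colour FA voxels where the middle eigenvalue divided by the smallest exceeds 1.8, and place small ROIs clear of them, blind to group. The threshold is empirical, so first check that it darkens known crossings and spares coherent tracts. Masking may also remove real perivascular signal and could shrink the group difference.

Next, check whether anything changed over the fourteen months. Plot ALPS against scan date and time of day, coloured by group, and compare echo time, voxel size, coil and software versions across scans. If the groups were scanned in different periods, a change could mask a difference. Reprocess with one pipeline version and include any scanner change as a covariate.

Your participants may also differ from the published cohorts. Well-controlled, recent diabetes may have little effect, while controls with hypertension, sleep apnoea or prediabetes would narrow the gap. Compare HbA1c, disease duration and cognitive status with those papers, bearing in mind that small published studies tend to overestimate effects.

Yes, folder access would help, particularly the ROI masks, tensor files, acquisition headers and a de-identified sheet of group, age, sex and scan times. The ROI overlays and date plot are the place to start. Let's fix one reanalysis plan before looking at group results again. Report the original, template and masked analyses with confidence intervals, as even a small difference is still useful for meta-analysis.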